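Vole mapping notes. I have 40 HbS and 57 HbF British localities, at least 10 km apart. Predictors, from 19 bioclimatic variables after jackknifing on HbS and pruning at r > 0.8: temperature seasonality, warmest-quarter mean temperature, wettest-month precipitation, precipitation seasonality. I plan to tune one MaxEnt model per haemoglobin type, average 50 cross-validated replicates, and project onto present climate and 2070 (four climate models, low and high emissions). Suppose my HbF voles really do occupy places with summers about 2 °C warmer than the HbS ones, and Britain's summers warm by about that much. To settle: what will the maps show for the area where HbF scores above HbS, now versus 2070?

I expect summer temperature to separate the two models strongly, since HbF occupies the warmer south and HbS the cooler north. Warming by about the gap between them gives a typical HbS locality the summers of a typical HbF locality today.

Could the other predictors hold the boundary still? Rainfall and seasonality also vary across Britain, and I chose the variables using HbS alone. But they would have to outweigh a temperature shift as large as the whole difference between the types. That seems plausible in very wet western uplands, and unlikely nationally.

I also wonder about southern England becoming warmer than any training locality. HbF scores could plateau or fall there, depending on response curves and clamping. Yet HbS would be even further from its occupied climate, so the ranking should mostly survive.

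So I expect HbF to score higher across much of England and Wales now, with HbS leading in Scotland and the far north of England. By 2070, the HbF area should expand northward and uphill into much of the present HbS range, more under high emissions, leaving HbS ahead mainly in the Highlands and other cool, wet areas. That maps relative climatic suitability, without establishing that the allele will spread that quickly.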